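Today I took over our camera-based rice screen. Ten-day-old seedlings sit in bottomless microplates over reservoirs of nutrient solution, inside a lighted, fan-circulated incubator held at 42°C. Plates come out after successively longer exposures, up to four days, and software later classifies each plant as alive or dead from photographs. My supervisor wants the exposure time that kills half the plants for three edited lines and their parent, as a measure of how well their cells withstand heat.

Nobody has specified the humidity, and heated room air will be very dry. Full reservoirs won't save shoots that transpire faster than their roots take up water. My time to half mortality could largely be a drying time, and the camera wouldn't tell me. I expect near-saturated air to prolong survival, even though it suppresses leaf cooling.

First, I'll log temperature and humidity at leaf height and calculate vapor pressure deficit as 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), in kPa with T in °C. Even 65% humidity gives 2.9 kPa at 42°C, over twice its value at 28°C.

Second, and most important, every line needs both moderate and near-saturated air, so I'll need humidity control. I'll match light and air temperature and replenish the reservoirs daily. A pilot around three and four days will show whether the exposures need adjusting, since plates that all live or all die hide differences. Then I'll do three independent runs with about 50 seedlings per group, photographing after ten days of recovery.

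Third, I'll sample spare plants for at least 36 hours, because differences in water status may take a day to emerge. I'll weigh leaves fresh, after soaking overnight, and after drying. Relative water content is 100 × (fresh − dry)/(soaked − dry). I'll also measure stomatal conductance and density.

Fourth, I'll compare each line's advantage over the parent across humidities. Shrinkage in saturated air points to water retention. An advantage that persists is a better candidate for the cellular protection my supervisor wants, so I'll check heat shock protein induction within the first half hour of heating.

Finally, I'll log leaf and solution temperatures. If plants in drier air are no hotter but dehydrate and die sooner, water loss probably dominates. This reasoning rests on one japonica background without leaf temperatures, so I must establish the effect's size here.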